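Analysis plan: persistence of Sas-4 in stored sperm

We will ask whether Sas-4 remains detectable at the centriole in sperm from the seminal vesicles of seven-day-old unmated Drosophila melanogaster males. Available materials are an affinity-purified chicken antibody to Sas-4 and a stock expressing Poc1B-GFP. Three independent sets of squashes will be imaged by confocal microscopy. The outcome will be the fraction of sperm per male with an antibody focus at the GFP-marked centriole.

Only slides stained without whole mammalian IgG will enter the analysis. We will couple dye directly to the chicken IgY primary. The customary goat or donkey anti-chicken secondary is excluded because most IgG conjugates from those hosts mark this region of mature sperm regardless of the primary. Such foci would meet our colocalization criterion and inflate the outcome.

Every batch will include nonimmune IgY, matched for concentration and degree of labeling, and processed and imaged identically. This control will be scored in mature sperm only, as earlier stages may hide the unwanted binding. It is also our check on direct labeling, whose suitability is inferred from limited experience with IgY secondaries. If control nuclear bases show foci, we will adjust the dilution or replace the conjugate and repeat the batch.

A blinded scorer will apply a threshold fixed from the controls. We will conclude that Sas-4 persists only if a fluorescently tagged version confirms the location. Negative staining will be reported as undetected protein, since direct conjugates lack amplification and may miss small amounts.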